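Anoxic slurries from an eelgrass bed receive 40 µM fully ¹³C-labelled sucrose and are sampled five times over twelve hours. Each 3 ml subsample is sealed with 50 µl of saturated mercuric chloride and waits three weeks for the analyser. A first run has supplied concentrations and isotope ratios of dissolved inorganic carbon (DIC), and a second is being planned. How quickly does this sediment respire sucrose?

Begin with what the analyser sees, which is the excess label:

E = [DIC] × (measured ¹³C atom fraction − natural atom fraction).

This has two sources, so E = R + X, where R formed in the bottle and X in the stored vial. Fitting E directly assumes that X is zero, yet cells can survive even this much mercury. Sucrose has twelve carbons, so respiring just 4 µM during storage makes X = 48 µM. Early inflation flattens the slope, and late inflation steepens it.

Now R can come only from sucrose consumed before sampling. If labelled sucrose fell from S₀ to Sₜ, a sound vial must satisfy

E ≤ 12 × (S₀ − Sₜ).

The right side needs a record that does not depend on the poison. In the second run, therefore, immediately freeze 2 ml unpoisoned at −20 °C at every sampling, including zero, and measure its sucrose by gas chromatography–mass spectrometry. Exclude and report vials exceeding the bound beyond combined measurement error, then fit the remainder. Because some consumed carbon becomes biomass or fermentation products, a small X can pass unnoticed.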